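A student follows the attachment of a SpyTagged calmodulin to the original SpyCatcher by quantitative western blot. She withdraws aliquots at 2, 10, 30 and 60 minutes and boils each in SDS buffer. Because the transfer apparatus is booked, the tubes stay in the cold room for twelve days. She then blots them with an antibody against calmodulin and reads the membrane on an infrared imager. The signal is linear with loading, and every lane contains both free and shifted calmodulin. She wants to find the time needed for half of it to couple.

**Question 1. Can she read the half-time from this blot?**

No, she cannot do so reliably. Heating in SDS may not end the reaction for good, possibly because some SpyCatcher refolds. Tubes holding both unreacted partners could have gained conjugate for twelve days, making the reaction look faster than it was. A linear imager counts late conjugate as faithfully as early conjugate, and reboiling cannot break the bond. Each point is only an upper bound on coupling at its sampling time.

**Question 2. How should she repeat the measurement?**

Above all, she should run the gel directly after denaturation. With the gel ready, she starts separate reactions 60, 30, 10 and 2 minutes before a common finish. She then adds SDS buffer, heats at 95 °C for five minutes, and runs them immediately beside an equal load of unreacted calmodulin. After blotting, she calculates 1 − U/U0, where U is the unshifted signal and U0 is the reference signal. The half-time is where this fraction reaches 0.5.

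**Question 3. What if she cannot avoid storing samples?**

She must validate the storage first. The evidence for continued coupling is limited, and its dependence on time and temperature is unknown, so no correction factor applies. She could add a large excess of free SpyTag peptide before denaturation and freeze aliquots at −80 °C, although these precautions are unproven.

To test her procedure, she splits an incomplete reaction, runs one aliquot immediately, and runs the rest after the longest planned storage, including thawing and warming. She also denatures each partner separately, combines them at the usual concentrations, and runs that mixture both fresh and after identical storage. Any conjugate there must have formed after denaturation. She accepts storage only if fresh and stored values agree within replicate variation and the denatured mixture shows negligible conjugate.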